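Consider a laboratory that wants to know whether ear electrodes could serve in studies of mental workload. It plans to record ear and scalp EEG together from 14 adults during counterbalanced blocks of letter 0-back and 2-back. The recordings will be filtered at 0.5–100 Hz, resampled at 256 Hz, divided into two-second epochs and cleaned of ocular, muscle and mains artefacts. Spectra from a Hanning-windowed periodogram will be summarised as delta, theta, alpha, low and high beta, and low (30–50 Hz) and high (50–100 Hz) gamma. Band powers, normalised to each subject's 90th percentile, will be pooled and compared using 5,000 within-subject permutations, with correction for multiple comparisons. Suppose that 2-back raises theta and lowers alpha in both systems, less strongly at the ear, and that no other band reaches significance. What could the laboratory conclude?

Band power summarises the spectrum over a frequency range, and within-subject permutations test whether it differs between loads more than shuffled labels would produce. Because ear and scalp are recorded together, both sample the same changes in mental state. Rising theta and falling alpha are the expected response to working memory load, and a weaker effect at the ear fits its distance from the main frontal and parietal sources.

Could splitting gamma only at 50 Hz affect the conclusion? A narrow gamma change could be diluted in such wide bands, but the same boundary applies to both loads and both systems. The evidence for workload sensitivity also lies below about 13 Hz, where redividing gamma would leave the measured power unchanged.

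The laboratory can conclude that ear electrodes detect the group-level difference between 0-back and 2-back, with the same pattern as the scalp at reduced strength. The other bands showed no detectable change. Ear EEG is a reasonable option for similar workload studies using theta and alpha, with more trials or participants to offset the smaller effects.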